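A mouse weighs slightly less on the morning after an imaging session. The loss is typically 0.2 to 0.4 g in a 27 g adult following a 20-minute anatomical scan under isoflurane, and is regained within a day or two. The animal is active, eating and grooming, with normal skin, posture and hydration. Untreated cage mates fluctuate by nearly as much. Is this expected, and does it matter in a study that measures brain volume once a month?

Yes, this is expected, and it should not matter for monthly brain volume measurements. A loss of 0.2 to 0.4 g is only about 0.7 to 1.5% of body weight, and your untreated cage mates show that it is barely outside ordinary daily variation. Mice often eat and drink a little less after handling and anesthesia, and gut contents and body water easily account for that amount. Prompt regain with normal behavior and hydration is what an uneventful recovery looks like.

Substantial dehydration can shrink the brain slightly, but nothing here suggests it. The dip also comes after the images are acquired and is gone weeks before the next scan, so it cannot reasonably carry over. Brief monthly isoflurane exposure is routine in adult mice, and scanning controls on the same schedule balances any small effect it might have.

I would keep the protocol as it is. Keep the mouse warm during the scan and until it is walking normally, then return it to its usual food and water. A few moistened pellets on the cage floor are an easy extra if you offer them to every group, but injected fluids are unnecessary for a 20-minute session. Weigh before anesthesia and at the same time of day, and use that pre-scan value in your analysis, since morning and evening weights can differ by more than the loss you are seeing. For the volumes themselves, consistent positioning, sequence settings and segmentation matter far more.

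It would be worth involving veterinary staff if a mouse lost more than about 5% overnight, had not recovered within three days, drifted downward from month to month, or became hunched or inactive. Your approved protocol's limits take precedence if they are stricter. Otherwise, record it as a minor, transient post-anesthetic weight change and carry on with the study.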